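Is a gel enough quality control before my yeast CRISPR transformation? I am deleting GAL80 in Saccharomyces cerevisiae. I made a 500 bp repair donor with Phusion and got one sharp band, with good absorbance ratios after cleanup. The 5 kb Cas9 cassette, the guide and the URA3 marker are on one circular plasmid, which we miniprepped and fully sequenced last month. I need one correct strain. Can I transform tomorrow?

Yes, go ahead. A gel falls short when yeast must build the plasmid from PCR fragments longer than about 3–4 kb. Those can lack their short terminal overlaps while still looking the right size, so they deserve a re-amplification test with short primers at their tips. Your Cas9 cassette is already in a sequenced circle and has no ends to join. Phusion is fine for a donor that small. Co-transform plasmid and donor, select without uracil, and confirm the deletion by colony PCR with primers outside the homology arms.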